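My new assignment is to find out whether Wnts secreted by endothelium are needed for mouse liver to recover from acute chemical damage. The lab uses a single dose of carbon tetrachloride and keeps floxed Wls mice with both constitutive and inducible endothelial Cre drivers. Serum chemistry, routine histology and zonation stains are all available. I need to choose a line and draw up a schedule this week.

I should use the inducible line and delete Wls only after giving CCl4. The constitutive line looks simpler, and inducing ahead of time is customary, but either choice can leave the mutants without detectable injury. Their leftover Cyp2e1-positive cells are no assurance of damage, and an undamaged liver cannot teach me about recovery.

My schedule will put CCl4 on day 0, followed by three consecutive days of tamoxifen, for mutants and Cre-only controls alike. Each genotype also needs a group without CCl4, because the deletion disturbs zonation unaided.

I will require similar day 2 ALT/AST elevations, supported by histology and perivenous F4/80 staining on days 3–5. Only then will I read glutamine synthetase, Cyp2e1 and E-cadherin patterns around days 5, 7 and 15 as measures of repair.

Protection by prior deletion rests on few mice, so I would verify it locally with a pilot and an earlier bleed. I also won't extend it to other zonation mutants, whose injury may be merely reduced or entirely unchanged.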